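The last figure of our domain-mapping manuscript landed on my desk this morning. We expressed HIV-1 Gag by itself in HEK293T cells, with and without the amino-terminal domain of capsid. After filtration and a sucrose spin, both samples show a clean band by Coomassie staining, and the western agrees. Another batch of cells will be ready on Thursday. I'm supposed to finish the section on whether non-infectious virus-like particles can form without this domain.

Even a Coomassie band can come from Gag that forms no particles, probably through shedding on membranes. Support for that warning is limited, but my gels can't exclude it. On Thursday I'll fix mutant, full-length and empty-vector cells for thin-section electron microscopy, then repeat independently. Spherical buds and free shells near 100 nm would justify "dispensable." Broad, dense patches alone would suggest the reverse, and I'd then check the pellet under the microscope. Without pictures, I can claim pelletable release and must leave particle formation open.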